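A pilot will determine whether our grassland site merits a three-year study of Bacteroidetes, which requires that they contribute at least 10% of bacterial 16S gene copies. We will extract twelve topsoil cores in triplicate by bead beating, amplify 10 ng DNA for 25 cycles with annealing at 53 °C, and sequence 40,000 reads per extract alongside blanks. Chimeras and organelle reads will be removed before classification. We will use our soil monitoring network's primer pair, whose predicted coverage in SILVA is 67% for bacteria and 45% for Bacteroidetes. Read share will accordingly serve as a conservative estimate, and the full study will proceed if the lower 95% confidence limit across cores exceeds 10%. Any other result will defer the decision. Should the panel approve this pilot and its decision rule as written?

The rule depends on read share being an underestimate, so we should ask whether anything could push it upward. Reagent contamination is unlikely to matter with 10 ng of template, and the blanks would reveal it. Removing organelle reads raises the share, but correctly, since we want a bacterial denominator. Depth is ample, and calculating the interval across cores avoids treating triplicates as independent.

Bead beating does select as well as extract. Bacteroidetes lyse more easily than spores and many Actinobacteria, so incomplete lysis could favor them. That is no reason to abandon a suitable method, but it gives us no safety margin.

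The primers seem to supply that margin, because they miss proportionally more Bacteroidetes than bacteria overall. However, those percentages count database entries, whereas our reads depend on which lineages are abundant here. Our site could be dominated by families within the matched 45%, and annealing at 53 °C may admit some mismatched ones too. Meanwhile, the primers also remove other bacteria from the denominator.

Could that change the decision? Suppose, purely for illustration, that Bacteroidetes make up 8% of copies and all amplify, while two thirds of the other 92% do. We would observe 8 divided by 69.3, or about 11.5%. The bias could also run the other way, and SILVA coverage cannot tell us which applies. Because every core shares the primers, we could get a tight interval around the wrong value. Deferring after a low result protects us against wrongly rejecting the site, but leaves us exposed to wrongly committing three years.

We can be confident that the estimate has not been shown to be conservative, although inflation remains only a risk. The panel should withhold approval as written and require that a passing result be confirmed on the same extracts, using the Bacteroidetes share of bacterial 16S fragments in shotgun sequences.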